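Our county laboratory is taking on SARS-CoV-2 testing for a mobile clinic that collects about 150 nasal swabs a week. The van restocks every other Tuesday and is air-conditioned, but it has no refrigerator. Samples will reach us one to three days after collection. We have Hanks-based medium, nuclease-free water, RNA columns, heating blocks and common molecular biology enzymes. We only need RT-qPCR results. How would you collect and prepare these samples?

The usual approach is to collect into medium and add proteinase K at the laboratory, which leaves nasal RNases working throughout the trip and makes staff uncap infectious samples. Put the enzyme in water before the van leaves. Although you might expect it to spoil, dilute proteinase K keeps well in plain water at room temperature. It should hold viral RNA steady for about three days, probably by digesting RNases.

1. Make each tube up to 1 mL with nuclease-free water and 20 µL of 20 mg/mL enzyme, giving 0.4 mg/mL. Additives are unnecessary, and Hanks-based medium can allow RNA loss even with enzyme present.
2. Replace unused tubes at each fortnightly restock.
3. Have the nurse put the swab directly into the liquid and cap it.
4. Within three days, incubate it closed for 30 minutes at 37°C, followed by 30 minutes at 75°C. Handle it as infectious until you have validated inactivation with your tubes and blocks.
5. Use your columns for the best sensitivity. If you omit extraction, confirm that the protease is fully inactivated. The liquid can then form about two-thirds of the reaction, but expect signals two to three cycles later.

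The storage limits rest on little evidence, hot or longer journeys are untested, and any sensitivity advantage over adding enzyme on receipt is unmeasured. Make three checks before launch.

First, digest BSA for an hour with dilutions of van-stored and fresh enzyme, and compare disappearance of the 66 kDa gel band.

Second, spike fresh and aged tubes with intact virus at two levels, one near your detection limit, under appropriate containment. Test with and without pooled nasal fluid, since clean virus can conceal degradation. Extract after zero, one and three days at the van's worst temperature, alongside a commercial stabilizer reference. Fold loss is ideally 2^ΔCq.

Third, compare paired patient swabs with an established workflow. Any later culture or antigen test will need a separate swab.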